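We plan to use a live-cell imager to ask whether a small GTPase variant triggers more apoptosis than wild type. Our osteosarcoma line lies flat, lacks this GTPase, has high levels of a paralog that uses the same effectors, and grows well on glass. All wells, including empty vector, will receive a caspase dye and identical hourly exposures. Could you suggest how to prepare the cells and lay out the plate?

Light damage is the familiar fear with imaging, but identically exposed vector wells will control for it.

What catches my eye is that the pathway you're feeding already has a supplier. Extra normal protein in such cells can turn toxic, probably by driving a shared function too hard, and so erase the contrast with a harmful mutant.

If your paralog and wild-type GTPase overload their effectors together, the two death curves could overlap, and you would dismiss the variant. Whether they do has to be tested.

Divide the plate between control siRNA and paralog siRNA, because a resident paralog can hide toxicity that the variant has gained. A day later, transfect vector, wild type and variant within each set. Choose a knockdown that leaves vector cells healthy throughout filming, and keep spare wells to blot for depletion and matched expression at the end. Normalise to vector within each set, and ask across independent runs whether knockdown widens the gap. The telling pattern would be a wild-type curve that drops to baseline while the variant's stays high.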